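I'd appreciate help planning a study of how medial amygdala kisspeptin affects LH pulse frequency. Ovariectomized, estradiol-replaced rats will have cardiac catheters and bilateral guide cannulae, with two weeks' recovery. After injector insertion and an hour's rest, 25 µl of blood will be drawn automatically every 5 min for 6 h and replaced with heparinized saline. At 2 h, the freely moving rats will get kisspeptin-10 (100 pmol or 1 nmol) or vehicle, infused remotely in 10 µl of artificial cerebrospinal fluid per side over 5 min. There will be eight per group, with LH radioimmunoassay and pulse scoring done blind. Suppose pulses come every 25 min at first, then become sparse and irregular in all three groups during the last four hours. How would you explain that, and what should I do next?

The 10 µl per side stands out. Rat amygdala infusions are usually about 0.2 to 0.5 µl, so yours is at least twenty times larger and exceeds the volume of the medial amygdala itself. Delivered in five minutes, it would distend and injure tissue, reflux along the cannula and spread into neighbouring structures.

Because the vehicle group also slows after the infusion, the likeliest explanation is that this insult and the accompanying stress suppress the GnRH pulse generator. You couldn't attribute the slowing to kisspeptin, or conclude that kisspeptin is inactive, since any effect could be masked. Sampling removes about 1.8 ml, roughly a tenth of blood volume, and might contribute, but that loss is gradual and the fluid is replaced.

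Reduce the infusion to about 0.3 to 0.5 µl per side over five minutes, checking that the higher dose dissolves. In fresh rats, first compare this vehicle volume with injector insertion alone under identical sampling. Once pulses remain steady for six hours, repeat the dose comparison and confirm placement histologically.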